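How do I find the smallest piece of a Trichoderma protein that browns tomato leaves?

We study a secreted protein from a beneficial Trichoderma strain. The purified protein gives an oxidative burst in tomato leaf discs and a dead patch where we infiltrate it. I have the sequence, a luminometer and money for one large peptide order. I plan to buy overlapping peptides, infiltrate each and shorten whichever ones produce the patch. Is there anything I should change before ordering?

Best answer: Buy the peptides for the burst, but map the dead patch with fusions to His-tagged maltose-binding protein (MBP). A free peptide can trigger reactive oxygen species (ROS) and leave the leaf green, even though the same segment kills when attached to MBP. Your plan could therefore discard the right sequence or give too long a minimum.

Start with overlapping 30-mers in a luminol leaf-disc assay at 1 µM, and retry negatives at 10 µM. Trim the overlap shared by active peptides, comparing half-maximal concentrations (EC50), to define a core.

Next, express that core in E. coli behind N-terminal His-MBP, along with a version carrying four native residues on each side and stepwise truncations. Purify them on nickel resin and leave the carrier on.

Titrate the full-length protein from about 1 nM to 1.5 µM, then infiltrate all fusions at one molarity well above its EC50. If that is in the tens of nanomolar, 1 µM is reasonable. Every leaf needs identically purified MBP and the full-length fusion. Also place the free core beside its exactly matching fusion. Score on days two to five in three independent experiments.

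Call a segment inactive at that dose only if its fusion repeatedly looks like MBP while a longer fusion kills. Verify the insert by mass, since a gel barely shows its loss.

Finally, run an alanine scan, using fusions for death and peptides for ROS. Shared essential residues support one epitope. Confirm that inactivating substitutions abolish both responses in the whole protein, and report each minimum with its readout, format and dose.

The evidence comes from one fungal elicitor family, so your side-by-side comparison matters. If the free core reliably kills tomato tissue, you can map with peptides. An active fusion alone does not show that the segment works without MBP.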